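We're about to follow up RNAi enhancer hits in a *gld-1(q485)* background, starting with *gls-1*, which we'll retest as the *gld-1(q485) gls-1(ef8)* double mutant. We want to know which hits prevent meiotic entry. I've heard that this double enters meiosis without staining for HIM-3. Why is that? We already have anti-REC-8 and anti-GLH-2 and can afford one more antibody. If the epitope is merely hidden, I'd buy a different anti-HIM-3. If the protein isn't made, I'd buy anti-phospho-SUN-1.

Nobody knows why the signal is lost, and the observation rests on one strain and one antibody, so neither explanation can guide your purchase. Buy the phospho-specific SUN-1 antibody. It reveals entry in this double mutant whatever the cause turns out to be.

1. Raise the worms at 20°C and dissect them 24 hours after mid-L4.
2. Stain with DAPI, anti-pSUN-1 at 1:1000 and monoclonal anti-REC-8 at 1:20. Use anti-GLH-2 at 1:200 to confirm penetration, and secondaries at 1:500.
3. Working from the distal tip, find where nucleoplasmic REC-8 weakens and nuclei become crescents. Count entry if a pSUN-1-positive zone accompanies that change, ignoring lone positive nuclei.

For the other hits, run REC-8, your existing HIM-3 antibody and DAPI beside wild type. Keep that panel wherever all three agree. If a knockdown shows crescents and reduced REC-8 but no HIM-3, while wild type stains, confirm penetration and add pSUN-1. A positive zone means entry, and a negative calls for another marker. Advance a hit as an entry block only if nucleoplasmic REC-8 persists throughout, with neither meiotic shapes nor meiotic staining.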